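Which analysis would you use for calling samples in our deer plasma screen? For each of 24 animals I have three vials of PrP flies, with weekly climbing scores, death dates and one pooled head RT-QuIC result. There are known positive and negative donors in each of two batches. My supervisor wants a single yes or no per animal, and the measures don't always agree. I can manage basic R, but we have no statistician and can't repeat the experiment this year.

I would make the call on climbing, with survival as support. Plasma from infected animals can speed climbing decline without producing head seeding, so negative RT-QuIC should never overrule it.

In R, fit lm(score ~ age) for each vial over the same weeks. Vials are your replicates. Compare each animal's three slopes with that batch's negative donors using a one-sided t-test, and compare survival by log-rank test with survdiff.

No cutoff is validated, so fix the rule before looking at the unknowns. Require significantly faster decline plus a minimum slope difference chosen from your known donors. Check that both kinds of donor are called correctly in each batch, otherwise its calls are unreliable. Three vials give little power, so plot the slopes too.

Give your supervisor one column reading presumptive positive or not detected, flagging animals whose survival disagrees or whose heads seed despite normal climbing. The assay's accuracy is unknown, and without flies lacking PrP you cannot exclude ordinary plasma toxicity, so confirm positives independently in donor material.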